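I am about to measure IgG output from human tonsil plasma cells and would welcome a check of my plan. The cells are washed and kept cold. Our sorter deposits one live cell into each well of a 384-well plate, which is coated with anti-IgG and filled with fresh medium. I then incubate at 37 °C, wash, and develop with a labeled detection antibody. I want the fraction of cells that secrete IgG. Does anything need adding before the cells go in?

Nothing needs adding, and you can run the assay as planned.

The case that calls for an extra reagent is bulk loading, where many secreting cells sit in the same liquid as many capture surfaces. IgG from one cell can then bind a surface later assigned to another, so people include soluble anti-IgG during loading and wash it away before warming.

Your sorter puts each cell in its own well, so no cell meets a capture surface until it is already alone. The droplet that delivers it carries a negligible amount of liquid from the washed suspension. Soluble anti-IgG in those wells would simply compete with your coating and weaken the signal.

Use the sorter's single-cell mode and check its alignment on the plate, since a missed well would read as a non-secretor. Reserve some wells for medium alone and some for an IgG dilution series. Incubate long enough for one cell's output to clear your detection limit, then divide the number of wells above background by the number that received a cell.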